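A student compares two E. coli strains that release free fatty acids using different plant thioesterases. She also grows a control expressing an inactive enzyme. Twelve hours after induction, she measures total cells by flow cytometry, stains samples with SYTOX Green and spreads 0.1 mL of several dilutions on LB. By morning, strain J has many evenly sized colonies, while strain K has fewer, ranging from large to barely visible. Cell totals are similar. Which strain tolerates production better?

The wide spread of colony sizes on K's plates is the telling detail. It suggests that cells started growing at different times and that more colonies may be coming.

**1. Why can she not yet declare J the winner?**

A morning count includes only the survivors that recovered quickly. Fatty acid producers can keep adding colonies for roughly five days, and changing the thioesterase can change the delay. K could finish well above J, although it could also be both slow and poorly viable. Reading both at the same hour cannot distinguish these possibilities, however many replicates she uses.

**2. How should she obtain a fair comparison?**

She must follow each strain until its count stops rising.

- She should use independent cultures of all three strains on nonselective agar and keep every dilution, since a nearly empty plate may become the best one to count.
- After the night at 37°C, she should mark each colony and record a provisional total.
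- She should wrap the plates against drying, leave them at room temperature with blanks, and mark newcomers every day.
- She should plan on at least five days and stop when all strains have had two consecutive days without newcomers. Support for that duration is slim, so each new construct or culture age needs its own check.
- For plates finishing at 30–300 colonies, she should calculate CFU/mL = colonies / (0.1 mL × dilution), writing the dilution as a fraction. Dividing by total cells/mL gives the culturable fraction.

**3. What should she verify and report?**

Blanks should stay clean, and the control should give nearly one CFU per cell. She should divide each overnight count by its final count, because unequal ratios show that the early comparison was biased. Her report should list culturable fraction, days to plateau and SYTOX results separately. The stain cannot replace the wait, since cells with intact membranes may never form colonies.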